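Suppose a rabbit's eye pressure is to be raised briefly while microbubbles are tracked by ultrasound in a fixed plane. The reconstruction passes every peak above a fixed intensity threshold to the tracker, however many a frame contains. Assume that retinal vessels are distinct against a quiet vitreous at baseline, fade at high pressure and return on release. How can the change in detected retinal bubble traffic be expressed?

Moving bubbles produce echoes, echoes become detections, and linked detections become tracks. A per-frame cap can break this chain and erase a layer, as PALA's limit of 200 does in rabbit retina. Here every qualifying peak reaches the tracker, so there is no cap to remove and the ordinary calculation applies.

With n retinal tracks recorded over time T, traffic is R = n/T. Keep bubble delivery and processing constant, calculate R for each period, and report the fractional fall as 1 − R(high pressure)/R(baseline).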